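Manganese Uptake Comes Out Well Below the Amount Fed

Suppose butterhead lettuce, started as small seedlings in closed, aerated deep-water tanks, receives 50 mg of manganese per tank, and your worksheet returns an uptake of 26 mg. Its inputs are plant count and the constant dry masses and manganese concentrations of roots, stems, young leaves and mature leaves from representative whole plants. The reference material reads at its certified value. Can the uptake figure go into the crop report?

Yes, it can. Manganese uptake is overstated when it is inferred from what disappears from the nutrient solution. In closed, aerated deep-water lettuce, that approach gives about double the amount in the crop, because roughly half of what is fed turns up in neither the plants nor the final solution. A figure obtained that way is only a maximum.

Your worksheet uses no solution readings. It starts from the plants, covers every part including the roots, and rests on an assay that reads the reference correctly. Manganese that is outside the plants cannot enter this total, whatever became of it. Finding 26 mg out of 50 mg is ordinary for this system and gives no reason to repeat the analysis or adjust the answer.

Keep the usual calculation, in which each part's dry mass is multiplied by its concentration, the products are added, and the mean per plant is multiplied by the plant count. Small seedlings bring in too little to need subtracting. Put 26 mg per tank in the report.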